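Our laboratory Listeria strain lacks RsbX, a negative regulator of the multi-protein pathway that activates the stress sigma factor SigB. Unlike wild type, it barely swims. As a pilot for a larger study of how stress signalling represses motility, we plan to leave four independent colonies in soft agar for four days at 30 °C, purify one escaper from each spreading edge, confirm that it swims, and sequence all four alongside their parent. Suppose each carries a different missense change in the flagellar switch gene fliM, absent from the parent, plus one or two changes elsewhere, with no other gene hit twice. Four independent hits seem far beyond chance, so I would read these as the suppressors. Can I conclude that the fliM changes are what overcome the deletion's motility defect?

Four different fliM changes in four independent lines are very unlikely to be passengers when each genome carries only two or three mutations. Separate colonies and a sequenced parent also dispose of a shared, pre-existing variant. So fliM was very probably under selection, but for what?

Picking from the edge after four days recovers whichever cells travelled furthest. That rewards regaining motility, but it also rewards spreading faster once motile, and there is time for one step to follow the other. FliM helps set how often the motor switches direction, which affects how well cells negotiate the pores in agar. Such changes might therefore be favoured even in wild type. Confirming that an escaper swims cannot separate these roles, because it carries all its mutations together.

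Could something else have restored swimming when no other gene was hit twice? Losing RsbX should leave SigB overactive, and damage to any of several genes, including rsbT, rsbU, rsbV and sigB itself, could relieve that. Four lines could each have disabled the same pathway through a different gene, and your tally would show no recurrence at all. Those loss-of-function mutations also offer a much larger target than particular substitutions in a motor protein. Moreover, if excess SigB activity reduces flagellar production, it is hard to see how an altered switch would restore it, whereas lowering SigB activity would do so directly.

The same sequencing result could thus arise from true suppression by fliM, or from suppression in the SigB pathway followed by a fliM change that improves spreading. I suspect the second, though the hit count cannot decide between them.

You cannot yet conclude that the fliM changes overcome the defect. First examine the other mutations as a group for membership of the SigB pathway. Then rebuild the fliM alleles individually in the unevolved rsbX deletion and compare their swimming with the parent and escapers, scoring early, before new suppressors can take over. Call them suppressors only if they restore swimming on their own.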